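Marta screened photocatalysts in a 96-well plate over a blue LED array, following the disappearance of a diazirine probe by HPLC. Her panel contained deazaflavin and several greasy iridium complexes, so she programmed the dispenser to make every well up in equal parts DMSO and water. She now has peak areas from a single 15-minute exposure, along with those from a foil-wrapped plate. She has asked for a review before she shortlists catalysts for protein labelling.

The deazaflavin wells need repeating in buffer before anything is dropped. Under the LEDs, this catalyst turns DMSO into dimethyl sulfone, which speeds its own destruction. A diluent picked to suit iridium therefore handicaps it. The damage happens in the well, so it affects HPLC just as it would NMR.

1. Mix 980 µL of phosphate-buffered saline (PBS), pH 7.4, with 10 µL of 10 mM diazirine, followed by 10 µL of 1 mM deazaflavin. The two DMSO stocks contribute 2% solvent, and the dispenser should add no more.
2. Prepare the iridium complexes at matching concentrations in 1:1 DMSO/water. Where solubility permits, give every catalyst both media. A water-soluble iridium analogue in PBS provides a fair direct comparison.
3. Use sealable glass inserts and sparge each with argon for 10 minutes, since oxygen quenches the catalyst triplet.
4. Expose separate samples at 450 nm for 1, 2, 5 and 15 minutes, keeping dark controls. A lone late reading cannot separate catalysts that have all finished.
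5. Add 4-(trifluoromethyl)benzoic acid to 100 µM and confirm that it resolves on the column. Percentage conversion is 100 × (1 − R/R₀), where R is probe area divided by standard area and R₀ is the dark value.
6. Wherever conversion levels off early, compare catalyst absorption before and after exposure, and look for the sulfone near 3.1 ppm by proton NMR.

Shortlist mainly on the medium nearest the intended use, then confirm by labelling protein in aerated buffer, because equal probe consumption need not mean equal labelling. Work inside cells also calls for toxicity and 10 mM glutathione tests.

Evidence on the size of the handicap is limited. Although 2% DMSO is tolerated, no upper limit is established. Marta's paired solvents will show how much it matters for her probe.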